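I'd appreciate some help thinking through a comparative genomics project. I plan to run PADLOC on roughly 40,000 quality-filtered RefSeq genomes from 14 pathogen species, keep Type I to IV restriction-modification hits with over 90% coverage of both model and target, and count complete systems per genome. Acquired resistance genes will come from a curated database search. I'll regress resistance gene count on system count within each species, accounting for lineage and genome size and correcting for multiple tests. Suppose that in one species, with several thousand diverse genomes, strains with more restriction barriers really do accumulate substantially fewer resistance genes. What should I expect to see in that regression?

Let's follow a restriction barrier from the cell to our table. It first has to survive assembly and annotation. A contig break can split a locus, and the 90% coverage filter can discard divergent or fused proteins. In the other direction, an intact-looking system may be switched off. These errors blur our count and generally flatten the slope. To erase a substantial effect, though, they would have to swamp the real variation between strains, which is unlikely with quality-filtered genomes and well-characterised protein families.

Now we follow a resistance gene. It arrives on a mobile element, persists, gets assembled and matches the database. Repeats often fragment its surroundings, but the gene itself usually remains detectable. Its element may also carry a restriction system, raising both counts together. That pushes the slope upwards, but such elements would have to account for much of the variation in system count to reverse it, and we have supposed that strains with more barriers really end up with fewer genes.

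Finally, both counts enter the model. Lineage adjustment absorbs differences between clades, and genome size absorbs some of the acquired DNA that restriction excludes. We would lose the signal if systems hardly varied within lineages, but they are gained and lost frequently, and several thousand diverse genomes should provide many independent contrasts.

We should therefore expect a negative coefficient in that species, probably surviving multiple-test correction. With a log-link count model, that means a rate ratio below one per additional system, likely somewhat closer to one than the true effect.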